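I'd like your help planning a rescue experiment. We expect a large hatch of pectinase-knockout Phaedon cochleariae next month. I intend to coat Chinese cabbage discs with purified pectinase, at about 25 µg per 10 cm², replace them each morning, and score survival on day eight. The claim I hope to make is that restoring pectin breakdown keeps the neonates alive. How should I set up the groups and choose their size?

Your larvae will be eating the enzyme, so they receive protein along with the activity. In these knockouts, a dose close to yours of boiled pectinase or bovine serum albumin (BSA) gives survival above vehicle, although below active enzyme. Comparing enzyme only with vehicle would exaggerate the role of pectin breakdown, and sizing for that gap could leave you too few larvae to support your claim.

Start with a pilot of vehicle against BSA at your planned 25 µg dose, in several cages each. Record deaths and leaf area eaten per live larva. Better survival on BSA tells you to plan for smaller gaps. Why protein helps is unsettled, but a gain at equal intake would favor nutrition over stimulated feeding.

Next, choose the smallest active-versus-boiled gap that matters. For 80% power at a two-sided 5% level, larvae per group are approximately 7.85 × [a(1 − a) + b(1 − b)]/(a − b)², where a and b are the two survival proportions. Multiply by 1 + (m − 1)r for cages of m larvae with within-cage correlation r. If there is no time to pilot, put b halfway between your expectations for vehicle and active enzyme, then try higher and lower values. Halving the gap roughly quadruples the requirement, so do this before allocating the hatch.

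For the main run, randomize cages to vehicle, active pectinase, boiled pectinase and BSA, all at once. Verify by assay that the boiled material is inactive. Give the three protein groups the same mass, and give all four the same wetting agent.

On day eight, report BSA minus vehicle as the general protein benefit, and rest your claim about pectin breakdown on active minus boiled.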